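A microbiologist naturally assumes that protease added to intact bacteria digests only their surface proteins. Yet an awkward engineered protein can make the envelope leaky, so internal proteins vanish too, and surface display is overestimated. An anchored control may survive, possibly because it is harder to reach. In general, a treatment can take more than intended while a sturdy component looks reassuringly normal.

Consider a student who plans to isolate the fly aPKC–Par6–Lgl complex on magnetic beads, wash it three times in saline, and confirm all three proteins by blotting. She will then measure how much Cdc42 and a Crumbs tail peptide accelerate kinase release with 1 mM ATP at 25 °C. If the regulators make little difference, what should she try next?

Her quality check covers only the durable parts of a treated sample, and weakly held parts tend to go first. Washing here corresponds to digestion, and the three bands to the anchored control. The unseen casualty may be ADP, which probably keeps the kinase stalled until the regulators hasten its exit. Its loss would inflate unassisted release and understate regulation. The cases share a logic rather than a mechanism, and this loss may be reversible.

In the preparation for which the assay was developed, most isolated complexes behave as nucleotide-free, and ATP alone releases about 80% within minutes. For her preparation this is a suspicion to test. She should preload half the beads with 10 µM ADP in 10 mM MgCl2, trying 10–15 minutes, then follow both halves for 15 minutes at 16 °C with only 100 µM ATP. If the explanation holds, preloading should suppress release, and regulators added just before ATP should restore it.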